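Ricinoleate, a fatty acid, turns up in the chloroform layer of an assay whose product should be in the water. An enzyme does attach it to coenzyme A, but other enzymes in the yeast membranes split the product during incubation, so a favourite substrate looks neglected.

Platelets go missing too. Leave citrated blood on a mixer for a few hours and they clump, until a normal count reads low. In the anticoagulant EDTA, the count barely moves. In both cases, the surroundings change the sample before anyone measures it.

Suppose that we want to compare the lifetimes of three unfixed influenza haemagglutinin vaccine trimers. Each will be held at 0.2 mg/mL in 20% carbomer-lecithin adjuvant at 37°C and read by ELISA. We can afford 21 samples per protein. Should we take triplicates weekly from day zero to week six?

Here again something alterable waits in company, and its original form may dwindle unseen. The trimer corresponds to the platelets and the adjuvant to their medium. Weekly readings could all be background, making unequal proteins look alike.

For haemagglutinin that is only a suspicion, borrowed from HIV Env. At 37°C this adjuvant can erase binding to heat-stable, unfixed Env within three days, at the apex and CD4-binding site together, by an unknown route. Saponin complexes leave about half after a week. So first pilot one protein at 0, 2, 6, 12, 24, 48 and 72 hours, with two conformational antibodies, native gels and a saline control. Then put your triplicates where the signal falls.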